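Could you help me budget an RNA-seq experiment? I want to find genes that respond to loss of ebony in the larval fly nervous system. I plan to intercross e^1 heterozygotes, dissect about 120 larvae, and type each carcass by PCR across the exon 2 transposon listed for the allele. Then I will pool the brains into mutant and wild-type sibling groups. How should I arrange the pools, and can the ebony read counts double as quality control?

Secure the genotype labels first, because every pool depends on them. The listed site in e^1 often amplifies at wild-type size. You would probably find no mutants, and your control pools would contain all three genotypes. Adding a transposon primer would still leave homozygotes indistinguishable from heterozygotes. Experience differs among labs, so test your dark homozygous adults now, and abandon that assay if their band matches wild type.

I would use e^11, whose roughly 500 bp deletion shows on an ordinary gel. Outcross it to your control background for about six generations. Find the deletion with overlapping amplicons, sequence the short product, and put primers beyond both ends. An 850 bp normal band will shrink to about 350 bp. Known heterozygous carcasses must show both, since the smaller can take over.

Expect about 30 larvae of each homozygous class and 60 heterozygotes. Divide each homozygous class into independent pools.

Do not require low ebony counts. In e^11, mRNA can rise although protein is undetectable, so check by western blot. Confirm leading hits with ebony RNAi.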